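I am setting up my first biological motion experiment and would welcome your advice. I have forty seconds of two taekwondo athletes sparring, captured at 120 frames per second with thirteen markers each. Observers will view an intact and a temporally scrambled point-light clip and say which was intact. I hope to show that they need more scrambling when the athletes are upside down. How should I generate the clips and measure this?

Make your scrambling break the timing between the joints of each arm and leg. If you slide complete limbs in time, expect almost no inversion cost, probably because both alternatives still look like people.

Remove the head and keep three randomly selected limbs per athlete in all clips. Choose target and scrambled segments independently, each lasting S = 1.5 seconds, away from the recording's ends. At strength k, sample three offsets uniformly from −kS/2 to +kS/2. Deal that same trio to each limb's three joints in a new random order, and plot every joint at time t plus its offset. Display half the trajectories at a time, with staggered dot lifetimes of about 120 milliseconds.

Run one staircase on k with both clips upright and another with both inverted. Fit the 75 percent correct points, and expect the inverted value to be about twice the upright one.

Finally, add a control of equal duration that assigns one of the three offsets to each entire limb. Its ratio should be near one. Inverted thresholds should agree across schemes, so check for low-level cues or unequal scrambling if they do not.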